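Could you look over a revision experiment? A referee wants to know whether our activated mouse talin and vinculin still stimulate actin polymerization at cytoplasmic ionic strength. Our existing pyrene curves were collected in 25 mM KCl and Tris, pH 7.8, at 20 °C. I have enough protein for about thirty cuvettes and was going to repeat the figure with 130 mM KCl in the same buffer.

Change the temperature and pH along with the KCl, or you may send the referee a false negative. Salt weakens electrostatic binding and can erase this nucleation in cool, alkaline buffer, whereas warm, neutral conditions favor assembly and can support it.

Prepare 100 mM KCl, 1 mM MgCl₂, 0.2 mM EGTA, 0.2 mM ATP and 1 mM DTT in MOPS, titrated to pH 7.0 at 37 °C. Prewarm it and verify the cuvette temperature. Before spending protein, find an actin concentration with a readable lag, starting around 2 µM.

Then run actin alone, each partner and the complex at several low micromolar talin concentrations, expressing maximum slopes relative to actin alone. Reserve a few cuvettes for your original condition, which will show whether these aliquots are active.

If you see stimulation, work up toward 150 mM KCl, still at 37 °C and pH 7.0. Don't promise activity at 130 mM, because it is unestablished above 100 mM. Save some material for TIRF filament counts and a profilin repeat, where you should expect much weaker nucleation.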